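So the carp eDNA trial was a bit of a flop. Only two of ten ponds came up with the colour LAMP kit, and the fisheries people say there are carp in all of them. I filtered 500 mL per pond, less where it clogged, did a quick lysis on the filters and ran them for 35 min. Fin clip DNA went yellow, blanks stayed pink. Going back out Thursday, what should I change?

My bet is too little DNA reaching the reaction, followed by pond inhibitors or lysis buffer blocking the colour change.

- Collect 1 to 2 L per pond from several margins where carp feed, changing filters as they clog. Keep them on ice, and take a field blank.
- Extract with a soil or water kit that removes inhibitors, eluting in 50 µL of water.
- Run four replicates for 45 to 60 minutes, provided blanks stay pink.

Before Thursday, dilute the fin DNA to find your detection limit, then spike ten times that into old negative extracts, lysis buffer and water. If only water works, blame the buffer. If only extracts fail, it's pond material, and if everything works, you probably need more DNA. Weak reactions can amplify without making enough acid to turn yellow, so check a few pink ones for a ladder on a gel, away from your setup bench. Freeze spare filters for qPCR as a fallback.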